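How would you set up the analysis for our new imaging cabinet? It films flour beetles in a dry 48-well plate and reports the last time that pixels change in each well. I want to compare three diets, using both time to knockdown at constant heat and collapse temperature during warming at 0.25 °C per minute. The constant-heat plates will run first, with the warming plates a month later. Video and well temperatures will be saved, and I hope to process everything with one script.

Most people would check the first plates by eye and apply the resulting correction to everything afterwards. That can move the later results the wrong way. For male houseflies in submerged vials, software scores constant-heat knockdown earlier than observers, but with the same noise threshold it scores the ramp limit higher. Neither the cause nor the behaviour of dry plates and other trackers is established, so measure your cabinet's bias once for each assay.

1. Clean the traces. You can add up activity over 15-second bins, take off the highest signal from motionless beetles, and set anything negative to zero. Filtering does not replace the next step, since the housefly biases appear even with it.
2. Give most of your effort to manual scoring. Read some wells from every diet on the constant-heat plates, and start afresh when the warming plates arrive. Subtract each manual value from its automated partner. For each assay, test whether method matters and whether its effect depends on diet.
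3. Graph activity against temperature for the warming plates. Wherever the reported endpoint trails far behind the drop in activity, watch that well. Multiply timing error by ramp rate to get temperature error: eight minutes late would add 2 °C for you. Until you have checked, consider too high more likely than too low.
4. On those plates, also extract the last crossing of each well's midline, and report the number of beetles that never cross. There is modest evidence that crossing reveals acclimation effects missed by last movement in two fly species, but its value for beetle diets is unknown. Compare it with manual crossings defined in exactly the same way.

Then decide assay by assay. Accept the cabinet's values if they match yours. If they differ equally across diets, state the offset and keep comparisons inside that assay. If diet changes the offset, use manual scores unless a revised script passes a fresh check.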